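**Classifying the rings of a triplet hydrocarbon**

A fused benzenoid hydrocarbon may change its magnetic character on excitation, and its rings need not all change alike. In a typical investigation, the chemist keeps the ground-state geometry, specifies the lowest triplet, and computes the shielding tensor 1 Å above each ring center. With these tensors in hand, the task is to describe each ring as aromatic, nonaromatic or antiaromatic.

The customary choice is UB3LYP with gauge-including atomic orbitals (GIAO), but it exaggerates triplet antiaromaticity in small acenes. Expect NICS(1)zz to be about 10–30 ppm more positive than with full π-space CASSCF, which includes nondynamic correlation. A strongly antiaromatic ring keeps its label, but a nonaromatic one may be misclassified, even when ⟨S²⟩ is close to 2.

Where affordable, run CASSCF-GIAO optimized for the triplet, with every valence π electron and orbital active. Take NICS(1)zz = −σzz, with z normal to the ring. Clearly negative values indicate aromaticity, clearly positive values indicate antiaromaticity, and values within a few ppm of zero indicate neither.

Otherwise, pair UB3LYP with UHF at the same geometry and basis, since UHF tends to err in the opposite direction. Accept the labels they share. When modest values fall on either side of zero, quote both and call the ring probably nonaromatic. The two need not enclose the true value.

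Evidence for the size of the bias is narrow, and it may shrink in larger molecules, so never subtract a fixed correction.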